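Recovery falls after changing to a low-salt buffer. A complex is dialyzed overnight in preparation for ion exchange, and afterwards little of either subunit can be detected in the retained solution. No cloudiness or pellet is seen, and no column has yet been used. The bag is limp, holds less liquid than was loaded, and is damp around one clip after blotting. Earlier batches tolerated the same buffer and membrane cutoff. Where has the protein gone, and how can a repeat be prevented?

The protein has most likely leaked into the dialysis buffer through a bad seal at the clip. A limp bag, lost volume and persistent dampness all point that way, and a sample moving into lower salt should normally hold its volume or swell. Precipitation or adsorption would not explain the missing liquid, and your earlier batches argue against the cutoff.

Keep both the bag and the bath. Refill the bag with colored buffer and squeeze it gently over tissue to distinguish a bad seal from a pinhole or tear. If it holds, rinse the membrane with a little SDS sample buffer and run that on a gel to check for adsorbed protein.

You may be able to rescue the batch, since the bath is already ion exchange loading buffer. Filter it, pump it over your column in the cold and elute with salt. An affinity column also works if there is a tag. Confirm that both subunits are present and still associated, because dilution can separate them.

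Next time, use fresh, fully wetted tubing, fold each end over and double clip it, leaving some slack for swelling. Leak test with buffer before loading, keep the bag clear of the stir bar and inspect it after 30 minutes. A dialysis cassette or desalting column avoids clips altogether.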